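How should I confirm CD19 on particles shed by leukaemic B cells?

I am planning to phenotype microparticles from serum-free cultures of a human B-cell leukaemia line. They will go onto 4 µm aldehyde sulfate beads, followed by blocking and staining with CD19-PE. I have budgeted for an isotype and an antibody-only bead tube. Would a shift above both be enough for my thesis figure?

First make microparticles from at least two CD19-negative cell types, such as stromal cells and T cells, using exactly your B-cell procedure. Stain equal amounts with the same concentration of CD19-PE.

A shift above your two planned controls is insufficient. CD19 antibody stains bead-bound stromal particles although stromal cells lack CD19. It leaves platelet particles negative, so platelets alone would falsely reassure you. The leading explanation is antigen-independent attachment of antibody to particles, with co-pelleted debris and antibody aggregates as the runners-up.

Keep both planned controls, making sure the antibody-only beads are blocked like the others, and add CD41 on platelet particles as a positive. If the empty beads are clean, your staining order is reasonable.

For stubborn bead background, try incubating 15 µg of particle protein (60 µg for the platelet positive) in 100 µl PBS with 10 µl of titrated antibody for 15 minutes. Wash at 20,000 × g for one hour at 4°C before coupling. Wrong-lineage staining survives this change, so process the negatives and antibody alone likewise.

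Label the figure CD19-positive only if your particles consistently exceed every negative preparation.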